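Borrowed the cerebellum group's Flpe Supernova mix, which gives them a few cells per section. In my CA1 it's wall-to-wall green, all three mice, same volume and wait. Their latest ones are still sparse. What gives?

Most likely the mix is fine and the driver is simply too concentrated for CA1. Purkinje cells need roughly 30 to 300 times more driver, with a driver:amplifier genome ratio of about 1:30 against 1:1,000 to 1:10,000 for CA1. In Supernova, a little leaky Flpe expression triggers a feedback loop, and how readily that happens depends on each cell type's viral uptake, promoter activity and leak. CA1 pyramidal cells are also tightly packed. Their continued sparse results argue against a bad stock, assuming yours came from the same batch of mix.

Ask for their ratio and the two components separately, and keep the amplifier at its present concentration. If they use about 1:30, try the driver at 30, 100 and 300 times lower. Those ratios are starting points for PHP.eB, so bracket more widely with another capsid. Don't dilute the whole mix, because switching on falls steeply with fewer genomes per cell, and less amplifier can also dim your cells. Make the dilutions fresh in PBS with 0.001% Pluronic F-68, and keep the volume and wait unchanged. Two hemispheres per condition should get you into range.

Include an amplifier-only injection, ideally in a separate mouse. If that is dark, the driver dose is your answer. If it is also broadly green, the amplifier is expressing without Flpe, so lower its dose or try another prep. Also check that your mice don't carry a Flp or tTA allele.

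Before discarding these brains, look at the edges of the injections, where there may be isolated cells worth tracing.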